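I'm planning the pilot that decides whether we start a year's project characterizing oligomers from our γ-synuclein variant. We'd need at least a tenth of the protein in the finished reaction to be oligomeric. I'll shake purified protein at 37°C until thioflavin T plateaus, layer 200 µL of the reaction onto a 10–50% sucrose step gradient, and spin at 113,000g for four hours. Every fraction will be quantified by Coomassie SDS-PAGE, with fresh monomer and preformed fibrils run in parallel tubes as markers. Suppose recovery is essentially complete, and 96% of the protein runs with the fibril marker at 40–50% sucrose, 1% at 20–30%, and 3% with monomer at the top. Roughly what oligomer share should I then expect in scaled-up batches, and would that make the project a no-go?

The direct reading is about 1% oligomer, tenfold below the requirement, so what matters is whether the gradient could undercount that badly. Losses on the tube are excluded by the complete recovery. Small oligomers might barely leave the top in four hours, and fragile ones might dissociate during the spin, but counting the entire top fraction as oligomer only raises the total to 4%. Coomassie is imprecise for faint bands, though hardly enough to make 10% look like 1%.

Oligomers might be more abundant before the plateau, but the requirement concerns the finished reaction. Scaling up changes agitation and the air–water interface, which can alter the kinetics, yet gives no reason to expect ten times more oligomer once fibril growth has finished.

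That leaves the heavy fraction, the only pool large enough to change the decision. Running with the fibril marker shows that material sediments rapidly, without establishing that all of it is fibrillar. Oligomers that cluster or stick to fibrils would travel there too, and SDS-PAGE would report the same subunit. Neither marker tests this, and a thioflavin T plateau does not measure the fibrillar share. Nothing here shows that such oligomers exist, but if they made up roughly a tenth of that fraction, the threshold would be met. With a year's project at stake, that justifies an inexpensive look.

What kind of look would yield a percentage? Electron microscopy could reveal oligomers, but particles stick to grids unequally, so images cannot divide the mass between them and fibrils. Repeating the gradient would mix them again. The decision needs a different physical separation, followed by a protein measurement.

Nothing in the stated facts identifies a separation that will work, and material that travels together in sucrose might well be expected to pellet together too. It has been found only by experiment, and the evidence is still thin, that dense γ-synuclein oligomers can remain soluble after 30 minutes at 100,000g in plain buffer, while fibrils pellet. Such oligomers can comfortably exceed a tenth of a reaction that looks wholly fibrillar on a gradient, though this does not hold for every variant.

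Give the finished reaction that spin first, quantify the supernatant against the total, and immediately run it on the gradient. Count the soluble protein that sediments beyond monomer as oligomer, expressed as a share of the starting protein. Microscopy then has a job it can do, which is confirming that this material is nonfibrillar.

Until then, the share in larger batches is unknown and a no-go is unjustified. Commit to the year if the measured share reaches a tenth.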